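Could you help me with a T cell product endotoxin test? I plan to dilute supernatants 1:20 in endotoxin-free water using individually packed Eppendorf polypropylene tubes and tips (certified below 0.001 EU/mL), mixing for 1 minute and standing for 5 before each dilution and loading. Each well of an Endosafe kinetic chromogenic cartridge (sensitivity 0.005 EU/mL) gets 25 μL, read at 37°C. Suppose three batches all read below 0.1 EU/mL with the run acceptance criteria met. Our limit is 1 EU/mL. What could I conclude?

Your 0.1 EU/mL figure is the assay's reporting floor: 0.005 EU/mL multiplied by the 20-fold dilution. That is ten times below your limit, and 1:20 is well within the maximum valid dilution of 1:200.

Could the tubes or tips distort so low a reading? Endotoxin at their certified ceiling would contribute roughly 0.02 EU/mL after dilution correction, and would push the result upwards, so it couldn't cause a false pass. Any leached inhibitor or enhancer would also reach the cartridge's spiked channels, and meeting the acceptance criteria means spike recovery was within 50–200%. Even at 50% recovery, your result would correspond to less than 0.2 EU/mL. The plasticware doesn't change the interpretation.

You can conclude that all three batches meet the endotoxin specification, with no unacceptable interference at this dilution. Report each as less than 0.1 EU/mL against the 1 EU/mL limit, and record the 1:20 dilution, spike recovery and replicate variation.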